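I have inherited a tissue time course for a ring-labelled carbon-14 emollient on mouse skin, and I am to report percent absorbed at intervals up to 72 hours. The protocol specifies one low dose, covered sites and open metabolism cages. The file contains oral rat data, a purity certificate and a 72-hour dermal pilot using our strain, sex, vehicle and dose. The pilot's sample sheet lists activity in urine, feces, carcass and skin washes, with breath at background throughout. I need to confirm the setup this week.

Open cages would worry me if absorbed carbon could be leaving as CO₂, because my total would then run low. That risk comes with an untested species, route or dose. The rat data and the ring position could not settle it, and neither could oral dosing in mice.

What does the pilot cover? It used the same mice, vehicle, route and dose, it lasted as long as my final time point, and the breath held no label above background. That is exactly the evidence needed to go without expired-air traps. I'll confirm the protocol as written.

I'll house the animals singly and check their covers daily. For each time point, I'll add urine, cage rinse, feces, gut contents, tissues and remaining carcass, then divide by the activity applied. Washed skin from the site will appear separately as potentially absorbable. As always, I'll look for 90–110% recovery and judge any deficit against the amount absorbed. Should anyone later add a lower dose or a longer exposure, that group will need its own air measurements.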